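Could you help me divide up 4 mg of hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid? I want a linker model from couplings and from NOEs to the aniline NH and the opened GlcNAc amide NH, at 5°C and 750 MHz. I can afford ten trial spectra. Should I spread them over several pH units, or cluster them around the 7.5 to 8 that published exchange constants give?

Clustering would let values from other molecules decide where you never look. Such values carry the properties of their source, so a new molecule is predicted to behave like the old ones, and a narrow search has little chance of exposing the mistake.

RNA editing offers an example. Some editors erase a methyl mark well away from where their guide binds, yet one built from a trimmed enzyme can fail unless the guide covers the mark, possibly because it grips RNA weakly. Each construct's working window has to be found afresh.

Your window is in pH, and refining the predicted one would give you only the best of ten inferior conditions. For this tetrasaccharide, the reported optimum is 9.4, even though generic constants have the amide vanishing above 9. The aniline probably exchanges through protonation even in mild alkali, while the amide is unexpectedly resistant to base.

Spread them, since buffer and temperature may shift that value. In 95% H2O and 5% D2O at 5°C, try pH 6, 7, 8, 8.5, 8.8, 9.0, 9.2, 9.4, 9.7 and 10. Track the two linker protons separately, and run the NOESY where the poorer signal is best. Assign proton and carbon shifts there and at pH 6, and use the model across that range only if the differences are negligible.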